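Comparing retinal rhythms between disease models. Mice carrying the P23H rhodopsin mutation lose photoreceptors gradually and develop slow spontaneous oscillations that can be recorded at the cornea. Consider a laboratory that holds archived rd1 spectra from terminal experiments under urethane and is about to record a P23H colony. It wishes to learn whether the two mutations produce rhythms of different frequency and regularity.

Record both strains afresh under ketamine/xylazine. Reusing the archive is tempting, but urethane moves the rd1 peak to 7-8 Hz and narrows it to about 1 Hz. Under ketamine/xylazine it lies at 10-15 Hz, in agreement with isolated retina, and is about 5 Hz wide. Mixing anaesthetics therefore confuses drug with genotype. Using urethane throughout is no remedy, since the strains may respond differently.

Induce with ketamine (87.5 mg/kg) and xylazine (10 mg/kg) intraperitoneally, adding 10% ketamine doses before the hour is up. Avoid benzodiazepines. Because the P23H rhythm lies near 5 Hz, close to breathing artefacts, gradually slow ventilation to 60 breaths per minute on pure oxygen while monitoring gas exchange.

Record in darkness, average the spectra of clean five-second epochs, and fit log power with an aperiodic background plus Gaussians. Compare the centres and the widths, calculated as 2.355 standard deviations. Confirm that healthy controls lack the peak.

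Evidence for the drug effect is limited and concerns rd1. Measuring it in P23H would require a separate group under each anaesthetic.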